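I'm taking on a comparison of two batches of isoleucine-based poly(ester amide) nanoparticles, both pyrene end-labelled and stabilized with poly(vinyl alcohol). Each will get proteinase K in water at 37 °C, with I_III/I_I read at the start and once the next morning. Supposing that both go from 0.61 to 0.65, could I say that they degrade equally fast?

I'd be taking equal readings to mean equal progress. Any signal that goes up and comes down visits some values twice, and once it has settled it says nothing about how long the journey took.

Here 0.65 could belong to a slow batch still climbing, or a fast one that has fallen back, possibly as fragments clump. I could pass two very different batches as equivalent.

These particles start at a water-like 0.61, reach 0.67–0.69 while degradation is still unfinished, and can then ease down. So the supposed result, if absent from enzyme-free controls, would only show that both degrade. To compare speeds, I'll read I(387)/I(376) every few minutes initially, then half-hourly through the expected maximum near six hours and on until it flattens. I'll subtract each intact baseline and compare the times at which the batches peak.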